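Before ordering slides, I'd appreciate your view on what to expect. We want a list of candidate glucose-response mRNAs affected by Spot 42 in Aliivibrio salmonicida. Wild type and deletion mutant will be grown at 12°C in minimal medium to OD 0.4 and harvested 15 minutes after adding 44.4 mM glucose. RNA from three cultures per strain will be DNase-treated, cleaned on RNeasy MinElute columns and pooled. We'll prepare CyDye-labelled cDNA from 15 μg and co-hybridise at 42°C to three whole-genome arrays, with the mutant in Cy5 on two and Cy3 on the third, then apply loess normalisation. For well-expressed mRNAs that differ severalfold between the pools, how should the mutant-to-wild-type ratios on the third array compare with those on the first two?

They should agree in direction and be similar in size, once you account for the reversed dyes. An mRNA that is fourfold higher in the mutant should give a Cy5/Cy3 ratio near 4 on the first two arrays and near 0.25 on the third, which is the same mutant-to-wild-type ratio.

Could labelling or hybridisation create such differences? Both pools go through the same preparation and compete for the same spots, so transcript-specific recovery and probe efficiency largely cancel. The columns recover very short RNAs poorly, but that has little bearing on ordinary mRNAs. Loess removes most intensity-dependent dye bias, and the remaining gene-specific bias is usually a few tens of per cent or less for well-expressed genes. That can shift a ratio somewhat, but is unlikely to erase or reverse a severalfold difference.

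Since all three arrays use the same pools, their agreement will show technical reproducibility rather than consistency between cultures, which is adequate for a candidate list. Invert the third array's Cy5/Cy3 ratios before averaging the log values.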